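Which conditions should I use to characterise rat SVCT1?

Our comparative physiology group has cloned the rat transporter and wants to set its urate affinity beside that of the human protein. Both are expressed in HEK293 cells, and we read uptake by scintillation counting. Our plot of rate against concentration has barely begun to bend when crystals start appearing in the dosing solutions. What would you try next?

Best answer: The first thing most people try is warming and sonicating the neutral solution. That can leave it supersaturated, with urate liable to come out during the assay. They pass over pH 10, where it dissolves more readily, because half the urate would be dianion and the cells might suffer.

For SVCT1, those deductions can make a usable assay look less than half as active as it really is. Human and mouse SVCT1 move urate at roughly their neutral rate during five minutes at pH 10. The reason is unknown. Acid does slow the transporter, but neither that nor its pH profile with ascorbate predicts how it handles urate in alkali.

Support for this tolerance is modest and does not extend to rat, so qualify each of your clones before relying on it.

Start with two Krebs–Ringer solutions matched for sodium, one conventionally buffered at pH 7.4 and one held at pH 10 with 20 mM CAPS. Measure 10 µM labelled urate uptake in both, including mock cells. Try five minutes, confirming that accumulation is still linear and the monolayers are intact.

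Next, convert each well to clearance: (cell counts/mg protein/min) ÷ (medium counts/µL). Remove the mock clearance for that pH, then calculate the pH 10 to pH 7.4 ratio and its confidence interval. A substantial change means you should compare the species by neutral clearance over the soluble range.

With ratios near one, prepare the entire dilution series at pH 10, reaching 1.5 mM. Multiply each net clearance by total urate concentration, with no monoanion adjustment, and fit v = Vmax × S/(Km + S). The human Km lies around the top of that range, so expect a wide interval.

Finally, present this as a species comparison at pH 10, since Km and Vmax could move together without changing tracer uptake. Use urate inhibition of ascorbate transport as an independent check, keeping that and any other inhibition work at pH 7.4.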